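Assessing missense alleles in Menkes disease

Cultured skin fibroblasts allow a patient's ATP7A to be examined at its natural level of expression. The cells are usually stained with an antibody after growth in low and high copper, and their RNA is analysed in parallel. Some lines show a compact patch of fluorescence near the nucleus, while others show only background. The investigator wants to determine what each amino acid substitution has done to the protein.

Fluorescence stands out from background according to local concentration, so the visibility of ATP7A depends on its distribution as well as its amount. Even healthy cells become faint when copper moves the protein out of the trans-Golgi network. A variant that never accumulates there can therefore look absent, and counting blank lines as degraded overestimates protein loss.

For a missense line with normal transcript and no staining in either condition, provisionally assume dispersal and test it by Western blot. Run whole-cell lysate beside healthy and ATP7A-deleted controls. Lysis gathers protein from every compartment into one band, so a normal band identifies a failure of localisation.

A weak band calls for both transcript quantification and sequencing of RT-PCR products across the affected exon, since exon skipping need not lower total RNA. Only when both are normal does instability become the leading explanation.

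The preference for dispersal is based on limited evidence, and each line needs its own blot. The reasoning may not extend to truncating variants, or to overexpression and more sensitive imaging, which can reveal dispersed protein.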